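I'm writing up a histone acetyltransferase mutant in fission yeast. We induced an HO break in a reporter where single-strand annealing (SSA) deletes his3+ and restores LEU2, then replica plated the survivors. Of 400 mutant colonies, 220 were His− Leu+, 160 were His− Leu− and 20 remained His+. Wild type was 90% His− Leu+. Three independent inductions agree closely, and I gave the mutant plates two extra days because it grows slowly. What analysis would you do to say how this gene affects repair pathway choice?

A quick write-up would claim 55% SSA and 40% end joining, and could announce a pathway switch that never occurred. Cells with a correctly rebuilt LEU2 sometimes fail on the replica, so your counts allow anything from 55% to 95% SSA. Close replicates can share this error, and extra incubation does not rule it out. The first two steps below matter most.

1. Relabel the 160 double negatives as unassigned. Recover at least 10–20 from the nonselective plates, and do the same for wild type.

2. Amplify and sequence their junctions next to the parent and a Leu+ clone. Score SSA when LEU2 is intact and the intervening DNA is missing. Score end joining only when you read such a junction. A failed PCR remains unresolved.

3. Let f be the proportion of tested clones with the SSA product. Your mutant's SSA share is (220 + 160f) / 400, which you should then correct for uninduced background. Use a separate f for wild type, and give binomial intervals. Even a unanimous sample of 20 has a 95% lower limit near 83%, so sequence more if a minor pathway matters.

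4. Track cutting by qPCR across the HO site, relative to an uncut locus.

5. In the same time course, run qPCR across the rebuilt junction and divide by each strain's 24-hour signal. This shows timing without needing LEU2 expression. Compare it with the cutting curves, since normalization leaves any delay from slow cutting in place.

6. Present survival, timing and junction type as three results. Reduced survival and late product with normal junctions would support inefficient or delayed SSA, without implying more end joining.

Also restreak confirmed SSA clones without leucine and wait longer. Eventual growth would suggest a lag or reversible silencing, though the cause is not established. The evidence for this scoring problem is narrow, and if your junctions agree with the phenotypes, keep your original classification.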